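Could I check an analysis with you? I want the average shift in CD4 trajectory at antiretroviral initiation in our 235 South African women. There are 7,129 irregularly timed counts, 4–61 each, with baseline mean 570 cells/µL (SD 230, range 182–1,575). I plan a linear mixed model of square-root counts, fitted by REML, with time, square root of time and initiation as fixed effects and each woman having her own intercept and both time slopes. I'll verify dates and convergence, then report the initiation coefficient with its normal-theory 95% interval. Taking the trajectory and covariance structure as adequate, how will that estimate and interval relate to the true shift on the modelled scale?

Let's start with what the coefficient measures. We give each woman her own curve in time, then estimate the average step in square-root CD4 at initiation, over and above that curve. The mixed model accommodates irregular visits and unequal numbers of counts through the covariance structure, which we are taking as adequate.

We might worry that the square root leaves the errors skewed. Baseline counts extend about 1.7 standard deviations below the mean and 4.4 above it, so there is a right tail. After transformation, the range is about 13.5 to 39.7 around a centre of roughly 23.5, which is considerably more balanced. More importantly, the estimate is essentially a weighted sum of many observations. Its centring depends on the mean model, and its standard error on the covariance model, so neither needs exactly normal errors. To spoil coverage, we would need extreme tails or a handful of women supplying most of the information. With 235 women averaging about 30 counts each, that is unlikely, provided initiation isn't rare among them.

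We should also ask whether starting treatment after a low count creates a false rebound through regression to the mean. That would trouble a simple before-and-after comparison. Here we model the whole series by likelihood, so initiation triggered by recorded counts is accounted for when the trajectory and covariance are right. Appreciable bias would require decisions driven by unrecorded information about future counts, and nothing described points to that.

So we should expect the estimate to be approximately unbiased for the true average shift, and the interval to cover it close to 95% of the time. We can report both as planned, in square-root cells/µL. If we also want cells/µL, we should convert at a stated starting count, because simply squaring the coefficient won't give the change.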